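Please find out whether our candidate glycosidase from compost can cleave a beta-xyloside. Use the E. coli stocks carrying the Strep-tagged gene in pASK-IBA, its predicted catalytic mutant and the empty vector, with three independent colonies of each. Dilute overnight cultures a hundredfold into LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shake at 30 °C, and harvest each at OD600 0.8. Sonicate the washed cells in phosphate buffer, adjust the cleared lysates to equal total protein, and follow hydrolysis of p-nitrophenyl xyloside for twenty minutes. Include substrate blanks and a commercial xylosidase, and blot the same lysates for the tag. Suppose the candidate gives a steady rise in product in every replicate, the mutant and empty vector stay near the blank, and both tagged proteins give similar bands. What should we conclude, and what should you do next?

My main concern beforehand would have been inducing from the moment of dilution, since a burdensome protein could slow growth or favor cells that stop expressing it. It might also have ended up in the pellet. But those problems would hide activity, and here I have tagged protein in the cleared lysates and product in every replicate. Whatever early induction cost, enough working enzyme survived.

Could the color come from something else? Spontaneous hydrolysis would appear in the substrate blank, and a host enzyme would appear in the empty-vector lysate. A host activity provoked by the stress of expression should also appear with the mutant, which is present at a similar level and was harvested at the same density. Drifting turbidity is an unlikely explanation for the same reason, as the lysates are matched for total protein. Nitrophenol is only partly ionized near neutral pH, but in a shared buffer that reduces sensitivity without creating a difference between samples.

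The mutant could be inactive because it is subtly misfolded, which a blot would not reveal. That limits what I can say about the residue's exact role, yet the activity still depends on the intact candidate. The more important limit is the substrate. Nitrophenol is a good leaving group, and glycosidases that prefer other sugars sometimes cleave this compound as a side activity. I therefore cannot infer that the enzyme degrades xylan or xylobiose, but the question asked does not require that.

I would conclude with good confidence that the candidate cleaves p-nitrophenyl beta-xyloside and that the predicted catalytic mutation reduces this to near background. My next step is to report that result, with the blank-subtracted rates per milligram of lysate protein for each colony and the blot alongside. No repeat or further control is needed.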